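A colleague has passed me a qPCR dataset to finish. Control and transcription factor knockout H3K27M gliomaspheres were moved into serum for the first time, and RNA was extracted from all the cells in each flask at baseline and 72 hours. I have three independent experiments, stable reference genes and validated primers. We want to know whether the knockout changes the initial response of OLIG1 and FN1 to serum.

Over several weeks in serum, control cultures can split into regrown spheres and adherent cells that silence the factor. That is why testing lasting stemness takes four to five weeks and separate fractions. These samples were taken at 72 hours to study the initial response, well before any regrowth, so whole-flask RNA is appropriate.

I'll do the usual analysis: normalize Ct values to the reference genes, subtract each genotype's baseline ΔCt, and compare ΔΔCt between genotypes across the three experiments. I'll report the results as early transcriptional effects.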